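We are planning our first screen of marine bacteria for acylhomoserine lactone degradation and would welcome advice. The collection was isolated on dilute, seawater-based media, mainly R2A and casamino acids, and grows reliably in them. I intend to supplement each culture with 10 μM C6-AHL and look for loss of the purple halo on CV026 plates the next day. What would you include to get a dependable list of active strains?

Separate growth from the signal incubation. Your media can suppress the halo by themselves, which would put every strain on your list. The reason has not been pinned down, so adjusting their pH may not suffice.

First verify that C6-AHL incubated in sterile phosphate-buffered saline (PBS) gives a strong halo. Then grow the strains as usual, pellet 0.5 mL of each, wash away the medium, and suspend the cells in 0.5 mL of PBS with 10 μM C6-AHL. Shake overnight at 30°C, including cell-free PBS tubes with and without signal. Make sure the final pH is under 7.5, apply equal amounts of supernatant to CV026 plates, and allow 24 hours at 30°C.

Accept diminished halos only when the incubated signal control is plainly purple. Follow up with heat-killed cells to check for adsorption and mass spectrometry to confirm depletion. You may miss strains that secrete their enzymes or tolerate PBS poorly.

You can skip the transfer for any medium that retains a strong halo after the full incubation without cells.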